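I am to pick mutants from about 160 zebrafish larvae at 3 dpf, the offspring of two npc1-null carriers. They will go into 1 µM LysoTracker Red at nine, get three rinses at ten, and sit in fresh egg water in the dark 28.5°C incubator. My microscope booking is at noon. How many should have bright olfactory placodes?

I will be choosing by brightness with a dye that every larva absorbs. That goes wrong if the distinguishing trait is slow loss of signal and nobody has had time to lose any. Freshly stained npc1 mutants barely outshine their siblings, so an immediate sort would let normal fish through.

Would mine still be freshly stained? From ten until noon is two hours in clean water, which is just the interval that lets sibling placodes fade. The mutants stay bright for several hours, probably owing to their larger lysosomal compartment.

I should therefore see roughly 40 bright larvae, nearly all homozygous. I will leave the timetable alone and keep those still glowing at noon.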